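Identical test conditions favour whichever contestant happens to be most at home in them. Plant scientists meet this when ranking pectate lyases, enzymes that loosen cell walls, by injecting them into leaves. An acid-loving enzyme can turn tissue to mush within hours in its preferred buffer, yet barely yellow it in a neutral one. Any such league table partly measures how well each entrant suits the organiser's choice.

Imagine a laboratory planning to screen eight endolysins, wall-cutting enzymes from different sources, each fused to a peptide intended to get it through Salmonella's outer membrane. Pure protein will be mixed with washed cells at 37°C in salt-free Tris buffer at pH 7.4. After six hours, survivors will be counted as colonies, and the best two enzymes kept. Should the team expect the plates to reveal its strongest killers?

Here again, proteins of mixed origin face one environment, so those least suited to it will be marked down. Colony counts replace leaf damage, and Tris replaces the neutral injection buffer. Expect a ranking for that solution, possibly with an excellent enzyme at the bottom.

The leaves would teach us to vary acidity, but endolysins add a complication that the analogy cannot supply. A fusion that kills nothing detectable in Tris at pH 7.4 can cut counts a thousandfold or more at pH 8.0, and can also kill at 7.4 if the buffer is HEPES. The mechanism is unknown, and HEPES is not necessarily best for other constructs.

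The team should therefore try all eight in 20 mM Tris and 20 mM HEPES, each adjusted to pH 7.4 and 8.0 at 37°C. Every condition needs a control given only enzyme storage buffer. Count survivors at 0, 1, 3, 6 and 12 hours, and only then choose the two to keep.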